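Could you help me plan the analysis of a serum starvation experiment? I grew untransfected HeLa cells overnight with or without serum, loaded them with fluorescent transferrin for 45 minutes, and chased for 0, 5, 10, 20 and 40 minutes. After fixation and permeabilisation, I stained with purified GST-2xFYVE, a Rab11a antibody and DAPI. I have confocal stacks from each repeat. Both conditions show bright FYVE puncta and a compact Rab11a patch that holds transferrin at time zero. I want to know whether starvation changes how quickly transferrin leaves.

Most people would start by plotting the transferrin remaining per cell against chase time, and that is the right analysis here.

The name 2xFYVE deserves a moment's thought. When living cells express it, it can sequester PI3P and mimic Vps34 inhibition, dispersing the central Rab11a compartment while release carries on at its normal pace. Your cells, however, met the protein only after fixation, when it could no longer alter their traffic. You can proceed as usual.

1. Confirm that the images within each repeat share acquisition settings and that the transferrin channel is not saturated.
2. Outline cells without looking at the condition labels. Apply the same exclusions throughout, leaving out dividing, damaged and partly imaged cells.
3. Sum the transferrin signal through each cell's full depth and subtract background, ideally measured in cells that received no labelled transferrin.
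4. Average the cells for each time point, condition and repeat. Calculate the fraction remaining as the mean at that time divided by the matching mean at time zero.
5. Report the time-zero values separately, because starvation may change receptor abundance and therefore the amount loaded.
6. Fit each repeat to F(t) = P + (1 − P) × exp(−kt), where P is the plateau and k is the release rate constant. The half-time of the releasable pool is ln(2)/k. Inspect the residuals, and compare areas under the curves if the fit is poor.
7. Compare fed and starved cultures, pairing them by repeat. Treat independent experiments as the replicates, and give the difference with its confidence interval.

A longer half-time after starvation would mean slower release, and you can report it that way. Show representative Rab11a and FYVE images beside the curves. There is no need to sort cells by FYVE brightness or repeat the chase with another endosome marker.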